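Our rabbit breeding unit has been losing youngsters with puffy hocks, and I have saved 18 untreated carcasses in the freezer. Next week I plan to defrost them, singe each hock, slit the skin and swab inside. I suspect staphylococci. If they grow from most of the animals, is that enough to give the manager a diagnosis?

A quick diagnosis could blame staphylococci that merely lived on the skin, multiplied during thawing and survived singeing. Treat the cleaned site with 70% alcohol first. Let the fur dry completely, move the bottle and wipes away, then flame for 2–4 seconds and cut with a sterile blade. Contamination should lessen but will persist, so swab a normal-looking opposite hock first and compare how often staphylococci grow from each kind of joint. This advice rests on limited evidence from piglets, so check what fraction of your rabbit cultures come back mixed.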